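Is every dark patch in a bacterial culture a biofilm? After viruses burst some of the cells, even mutants lacking biofilm matrix can gather into clumps, possibly pushed together by released polymers. Imaging counts these too, concealing the defect. A shape can have several origins, which a test of composition helps to distinguish.

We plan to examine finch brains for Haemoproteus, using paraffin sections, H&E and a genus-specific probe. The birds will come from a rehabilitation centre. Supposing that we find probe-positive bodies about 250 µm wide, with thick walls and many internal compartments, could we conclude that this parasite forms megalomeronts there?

That conclusion would rest on form, which something else might reproduce. The megalomeront corresponds to the biofilm, and a crowded vessel to the clump. In the related Leucocytozoon, ordinary meronts packed within a vessel can imitate one megalomeront 300 µm across. For Haemoproteus this is only a suspicion, but it would mean reporting the wrong stage.

Check whether the capsule is really a vessel wall. The enlarged host nucleus that identifies Leucocytozoon megalomeronts is no help, because Haemoproteus megalomeronts lack it. Stain adjacent sections for smooth muscle actin, with normal vessels as controls. A vessel should show labelling together with lining cells, luminal erythrocytes and branches. If these agree, describe the parasites as intravascular, and if they conflict, withhold the stage.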